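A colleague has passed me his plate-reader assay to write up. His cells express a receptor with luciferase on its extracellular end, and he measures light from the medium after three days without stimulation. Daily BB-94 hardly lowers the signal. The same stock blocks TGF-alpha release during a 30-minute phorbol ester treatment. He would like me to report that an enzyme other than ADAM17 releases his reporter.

His positive control uses a different substrate, a stimulus and a window of minutes. It tells me the stock is active, but cannot show that three days of basal reporter cleavage were blocked. Such shedding can need ADAM17 yet withstand plentiful, freshly replaced BB-94 or GM6001.

I will base the report on stable depletion instead. That means two unrelated lentiviral ADAM17 shRNAs, a non-targeting control, and westerns at hours 0 and 72. After normalizing medium luminescence to cell counts, I will calculate 1 − (knockdown ÷ control) over at least three biological replicates. I will also compare TIMP-1, TIMP-2 and TIMP-3 overexpression with empty vector, watching caspase-3 for toxicity. ADAM17 would predict that only TIMP-3 dims the signal.

Should both shRNAs lower it, I will report ADAM17 dependence, whether direct or indirect. His interpretation holds only if thorough depletion leaves the signal intact, with confidence limits excluding a meaningful drop. Support for this concern comes from a narrow setting, so BB-94 wells on the same plates will show whether it extends to our reporter.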